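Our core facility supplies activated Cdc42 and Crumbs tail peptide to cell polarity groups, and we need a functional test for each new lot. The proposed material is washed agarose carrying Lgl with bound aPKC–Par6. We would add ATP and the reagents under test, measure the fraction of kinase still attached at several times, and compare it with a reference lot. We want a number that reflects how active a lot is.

Saturate the immobilized kinase with Mg-ADP before testing any lot. The reason follows from a working model, inferred from release curves without direct occupancy measurements.

Stalled kinase must lose ADP, bind ATP and phosphorylate Lgl to leave. Let ADP loss have rate k, which active regulators increase, and let the remaining steps have a much faster rate f. If a fraction E starts empty, retention is approximately

F(t) = E exp(−ft) + (1 − E)exp(−kt).

Only the second term reports lot activity. After washing, E appears large, so even dead reagents would seem effective. Driving E toward zero and allowing an unreleased plateau P gives

F(t) = P + (1 − P)exp(−kt).

The initial rate, k(1 − P), is the number to compare with the reference and ATP alone.

Accordingly, preincubate with 10 µM ADP and 10 mM MgCl2, tentatively for 10–15 minutes, and leave both present. Add the regulators with GTPγS, then immediately 100 µM ATP, and sample for 15 minutes at 16 °C. Dilute the peptide if it saturates the response. A lingering fast drop with ATP alone suggests that E remains substantial, so load longer or with more ADP.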